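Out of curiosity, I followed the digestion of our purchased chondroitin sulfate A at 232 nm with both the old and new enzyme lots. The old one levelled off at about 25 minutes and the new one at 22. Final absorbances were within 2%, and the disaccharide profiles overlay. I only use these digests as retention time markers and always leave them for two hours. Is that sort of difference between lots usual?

Yes, that's normal. Reaching the plateau at 22 rather than 25 minutes suggests roughly 10 to 15% more activity, which is unremarkable between lots, especially when one has spent longer in storage. Pipetting, cuvette temperature and judging where a curve flattens can produce a similar difference.

Your matching final absorbances and overlaid profiles show that both lots reach the same endpoint and give the same products, which is what matters for retention time markers. Two hours is about five times what either needs, so carry on with the new lot and your usual protocol.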